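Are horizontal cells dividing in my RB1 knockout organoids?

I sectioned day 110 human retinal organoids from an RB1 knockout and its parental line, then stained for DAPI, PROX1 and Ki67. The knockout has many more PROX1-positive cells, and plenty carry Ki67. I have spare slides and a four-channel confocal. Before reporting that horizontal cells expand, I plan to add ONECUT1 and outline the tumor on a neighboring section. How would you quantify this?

Best answer: Pairing PROX1 with Ki67 is standard, but in RB1-null human organoids, dividing cone precursors also stain for PROX1. Horizontal cells can therefore seem to multiply while their share falls. Those precursors can transcribe ONECUT1 too, and a neighboring section cannot identify the cell you are counting.

Give your fourth channel to a cone marker, so that every counting section carries DAPI, PROX1, Ki67 and RXRγ. If RXRγ excludes neurons in the parental line, try CRX or OTX2 and confirm that it labels your tumor cells.

Follow each nucleus through a z-stack. PROX1-positive, cone-negative cells are candidate horizontal cells, while double-positive cells go in a separate cone-like tally. For each genotype, calculate:

Contamination = double-positive cells / all PROX1-positive cells.

Cycling fraction = Ki67-positive candidates / all candidates.

Report numbers per organoid too, since tumor growth dilutes percentages. Check any cycling candidates with a further panel containing VSX2, because progenitors can express PROX1. This scheme has not been benchmarked, so compare it with single-cell RNA sequencing if you can.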